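**When the blank responds**

Any response to a supposedly neutral comparison is deducted from the effect under study. Psychologists who induce detachment by mirror gazing may show their control group a nature video. Yet watching alone in dim light also produces detachment, possibly through passive immersion, so the mirror seems less effective than it is.

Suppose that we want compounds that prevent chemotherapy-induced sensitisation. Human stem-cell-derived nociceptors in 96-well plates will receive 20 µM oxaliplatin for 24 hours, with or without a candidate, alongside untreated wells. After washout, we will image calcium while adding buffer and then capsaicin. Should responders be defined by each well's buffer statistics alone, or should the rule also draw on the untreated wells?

The first option trusts a sham procedure to do nothing, and any reaction to it raises the bar. Like the video, buffer is a stimulus: oxaliplatin-treated neurons can respond to its mechanical force. Their cutoff climbs, and capsaicin responders go uncounted. A protective compound that quietens the buffer responses lowers the cutoff again, and may appear useless or harmful.

Take the second option. Pool buffer responses from untreated wells and fix a boundary, C, above their noise but below clear agonist responses. Keeping acquisition settings constant, score capsaicin responses in each well against min(buffer mean + 3 SD, C). Then count buffer responses above C separately, to see whether each candidate also prevents mechanical sensitivity.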